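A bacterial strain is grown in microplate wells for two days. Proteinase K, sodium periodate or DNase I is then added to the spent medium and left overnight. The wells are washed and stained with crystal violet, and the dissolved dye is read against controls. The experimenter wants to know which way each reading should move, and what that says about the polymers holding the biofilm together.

The reader measures dye, so write A − blank = M × d, where M is retained biomass and d is dye bound per unit biomass. Dividing by a control given the reagent's complete buffer yields

R = (treated A − its blank)/(control A − its blank) = (M treated/M control) × (d treated/d control).

Expecting three decreases assumes that digestion only lowers M. Cutting the scaffold does lower it. Cutting surface proteins or sugars, however, may loosen cells without detaching them and so raise d. Protease and periodate can therefore give R above one, although this mechanism is unproven.

The scaffold may instead be extracellular DNA, even in a two-day-old lactic acid bacterial biofilm, and DNase can lower staining despite salty spent medium.

Calculate R using cell-free blanks and test both directions. Below one, the target probably helps retain or build biomass. Near one, confirm reagent activity. Above one, count attached cells in parallel wells: equal or fewer cells point to altered dye binding, and more cells to growth or better retention. Many strains do disperse with protease or periodate, so test each.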